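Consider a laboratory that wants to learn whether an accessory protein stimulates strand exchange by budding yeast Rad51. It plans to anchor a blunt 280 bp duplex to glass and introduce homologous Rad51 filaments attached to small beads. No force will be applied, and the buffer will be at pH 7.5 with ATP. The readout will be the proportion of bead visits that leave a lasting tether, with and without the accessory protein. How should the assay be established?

The ends of an anchored target can decide whether there is enough signal to measure. With E. coli RecA, short blunt duplexes give about a third as many stable tethers as tailed targets at pH 6.5, and bench experience suggests almost none at pH 7.5. This advantage is not established for Rad51, so compare the two designs before testing the accessory protein.

Prepare a second target by annealing a shorter outgoing strand to the middle of the anchored strand. Leave 35–40 nucleotides exposed at each end, complementary to the invading strand, and gel-purify the assembly. In the intended buffer, score about 200 encounters longer than 200 ms on each target, both with and without Rad51. Wash without protein or nucleotide, and count as products only survivors whose Brownian motion matches a full-duplex standard.

If capture without Rad51 is high, repurify the target. If neither design yields products, check the filaments and try pH 6.5. Keep the blunt duplex if it gives enough products above background. If only the tailed target does, use that one for the stimulation experiment.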